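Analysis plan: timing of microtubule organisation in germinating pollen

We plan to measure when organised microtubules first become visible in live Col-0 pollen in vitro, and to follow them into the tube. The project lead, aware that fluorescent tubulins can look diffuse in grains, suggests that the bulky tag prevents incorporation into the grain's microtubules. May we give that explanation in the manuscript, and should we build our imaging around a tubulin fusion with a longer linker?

We will do neither. Tagged tubulins do give largely diffuse or weak fluorescence in Arabidopsis grains that contain filaments by immunostaining. This holds for pollen-expressed isoforms under native promoters in their own mutants, with C-terminal GFP or N-terminal mScarlet. Obstruction by the tag is unproven, however, and mScarlet-TUB4 and mScarlet-TUB9 do label filaments in tubes. A new linker would stake the project on a guess. LAT52-driven mCherry-EB1 offers no way out, as it fails at both stages, whereas the MAP4 microtubule-binding domain (MBD) labels both.

1. We will establish LAT52::mCherry-MBD lines, placing the fluorophore at the N-terminus.
2. Findings with these reporters vary between groups, so two or three lines will be imaged beside a similar number for any marker we hold. Samples will be grains at 10 to 30 minutes of hydration and 2-hour tubes.
3. A line will qualify if its filaments, at both stages, are lost after 15 minutes in 1.5 μM oryzalin and retained in DMSO.
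4. A qualifying homozygous line will be compared with wild type for anti-β-tubulin pattern, germination, tube elongation rate and fertility. Moderate fluorescence is acceptable.
5. Scoring will begin after hydration. We will record the first frame with a central cage-like meshwork, the time of emergence, and the appearance of long shank bundles and short subapical microtubules. MBD is diffuse in dry grains and its earliest signal near the vegetative nucleus and sperm cells is very weak, so those frames will not be taken to show an absence of microtubules.
6. Tube patterns will be cross-checked with native-promoter mScarlet-TUB9 in the tub9 mutant.

The manuscript will describe any diffuse tubulin signal for our lines and conditions without assigning a mechanism. Unless a marker already in hand qualifies at both stages, all timings will come from mCherry-MBD.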